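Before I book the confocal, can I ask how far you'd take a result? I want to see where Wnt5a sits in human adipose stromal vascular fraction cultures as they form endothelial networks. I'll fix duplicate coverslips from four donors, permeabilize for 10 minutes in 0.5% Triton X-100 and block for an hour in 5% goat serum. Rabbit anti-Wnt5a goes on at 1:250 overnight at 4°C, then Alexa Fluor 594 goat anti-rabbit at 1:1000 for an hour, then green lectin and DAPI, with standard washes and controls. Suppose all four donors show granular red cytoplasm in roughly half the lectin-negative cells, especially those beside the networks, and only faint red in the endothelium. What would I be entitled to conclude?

Granular cytoplasm fits a Wnt passing through the secretory pathway. I'd wonder about autofluorescent granules in adipose cultures, but your no-primary control would reveal those, along with stray secondary binding. Triton might strip some surface Wnt5a, though both cell types get the same treatment, so the intracellular contrast should stand. Four donors agreeing makes an odd culture unlikely. With clean controls, you can conclude that Wnt5a immunoreactivity lies mainly in a subset of non-endothelial stromal cells, especially those beside the networks, with little in the endothelium. That makes those neighboring cells a plausible local source of Wnt5a.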